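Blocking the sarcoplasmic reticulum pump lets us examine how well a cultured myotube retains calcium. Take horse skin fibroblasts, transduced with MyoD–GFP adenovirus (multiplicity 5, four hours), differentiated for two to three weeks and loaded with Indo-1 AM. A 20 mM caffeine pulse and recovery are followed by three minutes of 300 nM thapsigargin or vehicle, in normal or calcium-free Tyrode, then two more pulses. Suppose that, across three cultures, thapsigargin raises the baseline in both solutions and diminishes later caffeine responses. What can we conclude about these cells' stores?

The calcium-free condition carries much of your argument. A baseline rise in normal Tyrode could reflect entry across the plasma membrane, including store-operated entry. Its persistence without external calcium points to an internal source. Residual bath calcium would have to support substantial influx to explain it, which is unlikely with thorough exchange, particularly if the solution contains EGTA.

You might also worry that repeated caffeine pulses exhaust the store on their own, especially without external calcium for refilling. Some rundown is likely, and caffeine can also alter Indo-1 fluorescence. However, your vehicle cells receive the same pulses, so neither effect explains an additional loss with thapsigargin. The baseline rise also occurs between pulses, when caffeine is absent.

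Finally, MyoD conversion can be incomplete, and ordinary fibroblasts also release endoplasmic reticulum calcium when their pumps are blocked. They could contribute to a whole-field signal, but they generally respond poorly to caffeine. If you record from GFP-positive myotubes with a clear first response, the loss of later responses ties the effect to a muscle-like store with ryanodine receptors. At 300 nM, thapsigargin is reasonably selective for the SERCA pump, and incomplete inhibition within three minutes would only understate its effect.

You can therefore conclude that these cells have a functional, caffeine-releasable intracellular store that depends on SERCA to retain and recover its calcium. At rest, pumping offsets a continuing leak, and blocking the pump lets that calcium appear in the cytosol and leaves less for later release. The smaller responses reflect both leakage and failed reuptake, with reuptake particularly relevant to the final pulse. This is the expected behaviour of a working sarcoplasmic reticulum. It does not identify the leak channel or show that the leak is abnormally large, which would require comparison with suitable control cells.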